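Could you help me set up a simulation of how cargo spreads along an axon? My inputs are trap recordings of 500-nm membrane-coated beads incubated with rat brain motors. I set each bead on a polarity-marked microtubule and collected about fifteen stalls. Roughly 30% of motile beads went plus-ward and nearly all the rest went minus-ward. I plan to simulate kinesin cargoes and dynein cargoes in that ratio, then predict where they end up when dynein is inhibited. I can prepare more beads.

Establish whether those two cargo classes exist before simulating them. A placement exposes only about a tenth of the bead's surface to the microtubule, and fifteen stalls keep sampling that patch. Your split could arise even if every bead carried both motors. Inhibiting dynein would then send cargo toward the axon tip, while your model would leave 70% stationary.

Measure the composition this way, keeping bead diameter fixed.

1. Place a bead on a marked microtubule, allow about 45 seconds for activity, and note the direction of several stalls.
2. Raise it clear of both microtubule and coverslip.
3. Shut the trap off briefly so the bead tumbles, without losing sight of it.
4. Catch it and record again on the same microtubule.
5. Repeat, stopping with a verdict of "both" once it has stalled clearly in each direction.

Count active placements as your trials. Take p = 0.3 as the initial chance that a bead with both motors pulls plus-ward. If all carry both, and beads are similar and placements independent, 2p(1−p) = 42% should reverse at the first retest. Your two-class model predicts none. The chance of overlooking a motor after n placements is pⁿ + (1−p)ⁿ, so require nine agreeing placements to get below 5%. These statistics extrapolate from single retests, so check them against your own reversal rate.

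Next, add ciliobrevin to inhibit dynein. If minus-moving beads also hold kinesin, motion should turn plus-ward with little loss of motile beads. Tug any arrested beads with the trap, since one locked to the track says nothing about a missing motor.

Build the simulation from the retested classes, letting cargoes with both motors keep their kinesin activity under inhibition. Treat switching frequency as an adjustable parameter, because reversals of latex beads with simple membranes do not establish rates in an axon.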